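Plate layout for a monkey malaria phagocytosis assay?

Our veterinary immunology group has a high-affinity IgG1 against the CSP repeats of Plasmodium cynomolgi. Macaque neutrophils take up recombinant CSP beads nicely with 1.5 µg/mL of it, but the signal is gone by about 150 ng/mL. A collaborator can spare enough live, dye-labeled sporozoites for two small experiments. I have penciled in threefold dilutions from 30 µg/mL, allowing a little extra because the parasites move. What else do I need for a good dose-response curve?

The most useful change is to start where your bead signal ends. Try 150, 30, 6, 1.2, 0.24 and 0.048 ng/mL.

Coated beads can make a strong anti-CSP antibody look far weaker than it is on parasites. Live uptake can be robust more than tenfold below the bead floor, perhaps because the dense native coat captures IgG and clusters Fc receptors better, although that is unproven. Your draft could spend every well above the informative range. Its upper doses might also kill sporozoites directly, confusing the interpretation.

Give about 10,000 parasites per well 25 minutes with antibody at 37°C. Centrifuge them with an equal number of neutrophils and allow 25 minutes more. Use one volume and one parasite source throughout. Include a no-antibody control and, if available, an Fc-silent version, which should give background uptake. Check survival at the top dose without neutrophils.

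Support for these doses is narrow and comes from rodent parasites, so treat your first experiment as range finding. Shift down if all doses give high uptake, shift up if the curve is still rising, and otherwise concentrate the second experiment around the midpoint.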